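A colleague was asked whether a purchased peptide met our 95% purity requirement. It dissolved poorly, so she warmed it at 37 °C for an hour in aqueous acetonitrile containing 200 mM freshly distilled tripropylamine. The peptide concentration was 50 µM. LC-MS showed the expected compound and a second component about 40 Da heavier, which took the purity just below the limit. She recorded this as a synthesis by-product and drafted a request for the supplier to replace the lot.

The request should wait, because the extra component may have formed in her vial. Tripropylamine can carry propionaldehyde, which condenses with a peptide's N-terminus, loses water and adds 40.031 Da. Distillation does not reliably prevent this. Trimethylamine and triethylamine have the same weakness, giving +12.000 and +26.016 Da, so swapping among them is no remedy.

The deciding experiment is to repeat the preparation with the aldehyde trapped. She should add n-propylamine at 7–9 mol% of the tripropylamine, which here means 14–18 mM, and wait 20 minutes at room temperature before adding peptide. She should run this beside a sample in untreated base and one dissolved without any trialkylamine, more dilute if necessary. A reagent adduct should appear only with untreated base. Peptide spiked with authentic propionaldehyde provides a positive control.

Her existing data can support the assignment. The spacing should be 40.031 divided by the charge, or 20.016 for a doubly charged ion. She should include this as a variable N-terminal modification and look for shifted b ions with unchanged y ions. Lysine could also react, so the site needs checking.

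The exposure is plausible. Multiplying 200 mM by an aldehyde fraction of 0.05–0.07%, which is only an indirect estimate, gives 100–140 µM aldehyde against 50 µM peptide. That indicates risk without predicting yield. The evidence for both adduct formation and its prevention comes from very few peptides, with controlled work at molar amine levels. Yields at her concentration may be small, and the reaction is reversible, although adducts can survive acidic LC-MS.

If she wants to test the bottle, headspace GC-MS is suitable, whereas proton NMR can miss such traces. Should the peptide later be used for amine labeling, she should choose another base, because n-propylamine would compete.

She should judge purity from the amine-free and pretreated samples. If the heavier component persists in both, she has grounds to contact the supplier.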